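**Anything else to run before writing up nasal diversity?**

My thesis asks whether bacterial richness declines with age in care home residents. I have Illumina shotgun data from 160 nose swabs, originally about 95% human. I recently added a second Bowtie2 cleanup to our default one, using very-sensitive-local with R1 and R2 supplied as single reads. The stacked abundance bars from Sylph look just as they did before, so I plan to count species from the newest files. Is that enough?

**Accepted answer:** Count the species before and after that cleanup. You may find only about a third remain, although the reads had been cleaned once already. Your bars show the dominant organisms, whereas richness gives equal weight to the rare ones that tend to disappear. A viral spike-in simulation would be just as falsely reassuring.

For a fair comparison, use T2T-CHM13 for both a default end-to-end run and your unpaired local run. Require both mates to survive, and hold the Sylph database and options constant. Each resident's fractional loss is then 1 − (strict count / default count). The evidence on its typical size is still thin, so report what you observe. Most importantly, fit your age model to both sets of counts. If the trend appears in only one, say that it depends on filtering.

Avoid assuming that the longer species list is right. Local matching can throw away bacterial reads, but leftover human reads may also create spurious species. If one matters to your thesis, map the discarded reads to its genome and to the human genome. Widespread, full-length bacterial matches suggest it was really there.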